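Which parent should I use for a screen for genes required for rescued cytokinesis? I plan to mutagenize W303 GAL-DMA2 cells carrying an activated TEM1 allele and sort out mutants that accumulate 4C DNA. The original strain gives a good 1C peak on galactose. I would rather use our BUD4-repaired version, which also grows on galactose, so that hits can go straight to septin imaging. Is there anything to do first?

Run synchronized cytometry with both BUD4 alleles before mutagenizing, including control, DMA2-only, TEM1-only and combined strains for each. Activated Tem1 can restore septin clearance and colonies in both backgrounds while restoring division only with W303's native truncation. Your repaired parent could therefore already accumulate 4C and flood the sort with false hits.

Confirm the unsuppressed defect under each allele, and record clearance, constriction, 1C return and growth as separate outcomes. Screen in a parent that regains 1C. Retest hits with both alleles, since repairing them for imaging may itself change their phenotype.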